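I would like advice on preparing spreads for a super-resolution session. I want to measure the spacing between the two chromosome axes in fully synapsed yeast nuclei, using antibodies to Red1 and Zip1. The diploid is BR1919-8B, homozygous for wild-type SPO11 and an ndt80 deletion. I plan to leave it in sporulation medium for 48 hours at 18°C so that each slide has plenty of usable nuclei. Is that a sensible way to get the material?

Yes, use the arrest. It becomes misleading when the aim is to compare how spo11 hypomorphs normally synapse. Under your conditions, some severe ones advance from rare partial synaptonemal complex to having some in nearly every prophase nucleus, whereas people find in practice that others scarcely change. Your strain has wild-type SPO11 and synapses fully with or without the hold. It has no synapsis defect to conceal, and you are simply collecting synapsed nuclei.

Sporulate the culture as planned, and check a small sample with a DNA stain to confirm that the cells have not divided. Prepare spreads at 48 hours and stain for both proteins. Choose well-spread nuclei with Zip1 lines throughout, then take intensity profiles perpendicular to straight stretches where the two Red1 axes are resolved. Measure the distance between the peaks, sample several stretches per nucleus, and include independent cultures. State the genotype, temperature and arrest time in your methods.

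You do not need a parallel NDT80 series to collect this material. Book the microscope and go ahead with the strain you have.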